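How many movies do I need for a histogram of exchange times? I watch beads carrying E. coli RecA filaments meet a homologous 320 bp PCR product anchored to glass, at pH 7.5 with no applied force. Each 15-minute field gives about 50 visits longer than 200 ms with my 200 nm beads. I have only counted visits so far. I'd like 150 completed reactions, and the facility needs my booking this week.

Change the target before you book. A short, fully paired duplex almost never exchanges under those conditions, so extra movies are unlikely to fill your histogram.

Keep the 5′-anchored 320-nucleotide strand, fully complementary to your invader, but anneal a 244-nucleotide partner to its middle. That leaves 38 bases open at either end, which probably helps invasion begin. Gel-purify the hybrid so that bare strands cannot trap beads.

You can then expect roughly 15% of visits to withstand washing. About 65% of those should match the motion of a full-duplex standard, and only they belong in your histogram. Divide the products you want by the products per field: 150 / (50 × 0.15 × 0.65) gives about 31 movies. Those planning values have a narrow evidence base, so update them from a pilot, and check that omitting RecA leaves only a few percent or less.

Your times may reflect a start by annealing at a tail. If you need initiation in intact duplex, keep the blunt target, drop to pH 6.5 and book about three times as long.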